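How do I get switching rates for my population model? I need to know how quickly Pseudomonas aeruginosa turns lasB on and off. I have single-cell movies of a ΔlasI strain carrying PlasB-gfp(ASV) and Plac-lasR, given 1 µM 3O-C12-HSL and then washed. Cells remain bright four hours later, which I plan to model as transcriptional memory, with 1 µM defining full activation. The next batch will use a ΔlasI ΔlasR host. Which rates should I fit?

Fit reporter decay first, because your memory could be leftover GFP. Its half-life can be about six hours despite the tag. Transfer induced cells to nutrient-free, signal-free buffer, fit F(t) = A·exp(−kt) + background, and model GFP loss as k plus growth rate.

Keep chromosomal lasR unless the double mutant demonstrably responds, since Plac-lasR may provide no detectable activity. Also, 1 µM may not give full activation. Test log-spaced doses from 1 nM to at least 10 µM, confirm a plateau, and fill in the midpoint. Labs report mixed results, so check all three yourself.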